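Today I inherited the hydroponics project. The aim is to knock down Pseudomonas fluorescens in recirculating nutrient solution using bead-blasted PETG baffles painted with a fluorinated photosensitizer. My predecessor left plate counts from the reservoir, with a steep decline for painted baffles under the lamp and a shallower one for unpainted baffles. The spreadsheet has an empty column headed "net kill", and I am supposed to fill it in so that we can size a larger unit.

A reservoir count falls whenever cells die or leave the liquid. On blasted plastic, many may simply stick. Painting covers that plastic, and a hydrophobic fluorinated layer can cut the loss to almost nothing. My two curves therefore need not share a background, and their difference could undersell the killing and make us oversize the unit.

So I need a dark partner for each curve. I will run all four conditions three times or more, holding texture, baffle spacing, aeration, temperature and sampling constant, and express each loss as log10(first count / last count).

Painted lit minus painted dark gives the light-dependent loss. Unpainted lit minus unpainted dark gives damage from light or heat alone. The first difference minus the second goes in the column, provided the losses are independent. If painted baffles lose almost nothing in darkness and the unpainted runs match, that is essentially the entire decline.

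I cannot take low adhesion for granted, since the evidence covers just one strain and coating in buffer, and nutrient solution may foul the paint. If the painted dark loss is large, I will recover attached cells, plate them and compare total survivors.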